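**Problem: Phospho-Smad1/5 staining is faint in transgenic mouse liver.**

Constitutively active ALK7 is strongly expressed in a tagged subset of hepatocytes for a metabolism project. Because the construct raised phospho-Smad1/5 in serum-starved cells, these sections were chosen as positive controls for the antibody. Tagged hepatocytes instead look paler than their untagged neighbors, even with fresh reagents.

**Likely cause:** Excess ALK7 may be holding type II receptors needed for the liver's ongoing BMP signaling. Starved cells have little such signaling, so they display only what ALK7 adds.

**Action:** Confirm that untagged neighbors stain as brightly as wild-type liver. Then estimate ALK7's own contribution where baseline staining is lowest, and assess lost BMP signal where it is highest. Express additional Activin type II receptor with and without ALK7. Restored staining in the combination favors sequestration, although enhanced ALK7 activity remains possible. Meanwhile, choose another positive control.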